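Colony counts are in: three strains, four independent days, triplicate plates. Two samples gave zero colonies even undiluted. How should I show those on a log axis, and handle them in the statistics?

Plot the two zeros at the limit of detection with a distinct symbol, and treat them as below that limit in the analysis. Don't drop them, since that would bias the strain's average upwards.

The limit is one colony divided by the total volume of undiluted sample plated. Three plates of 100 µl give 3.3 CFU/ml, while one gives 10 CFU/ml. Draw a dashed line there, show each day as a point, and use open symbols for the zeros. The legend can say, "Open symbols indicate no colonies detected and are plotted at the detection limit."

For the statistics, your sample size is four per strain, because the triplicate plates are technical replicates. I would do the following:

- Pool each triplicate into one CFU/ml value, including any empty plates at that dilution.
- Assign the detection limit to the two zero samples, and take log10 of all the values.
- Run an ANOVA with strain as the factor and day as a block, followed by Tukey's test, or Dunnett's if you only compare against a control.
- Repeat with the zeros at half and one tenth of the limit, since substitution affects both the mean and the variance. If the conclusions hold, say so in the methods.

If the conclusions change, or both zeros belong to the strain your main claim rests on, use a negative binomial model of the pooled raw counts. Include strain and day, with the log of the original sample volume plated as an offset. This handles zeros directly, although its uncertainty estimates are approximate with only twelve samples. Pairwise rank tests won't help, because with four pairs a two-sided Wilcoxon test cannot give a p value below 0.125.

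Report fold differences with confidence intervals, and state on how many days each strain was undetectable. Any geometric mean that includes a value set at the limit should be marked as an upper bound.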